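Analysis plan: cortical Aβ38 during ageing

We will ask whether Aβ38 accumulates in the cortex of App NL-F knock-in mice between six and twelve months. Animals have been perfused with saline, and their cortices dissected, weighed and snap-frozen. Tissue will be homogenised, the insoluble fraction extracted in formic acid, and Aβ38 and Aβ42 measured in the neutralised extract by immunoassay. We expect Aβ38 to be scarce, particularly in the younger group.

The usual approach is to read a weak Aβ38 signal as little Aβ38, and its flaw is that preparation can hide the peptide. In paraffin sections from knock-in mice, paraformaldehyde fixation followed by formic acid retrieval can leave Aβ38 smeared or undetectable. Work on such sections needs Bouin's or Davidson's fluid, with paired hemispheres to compare fixatives.

Our cortices were frozen unfixed and will never be sectioned. Formic acid serves here to dissolve the deposits, and the resulting solution is what we measure. The fixation problem therefore does not arise, and we will follow the standard analysis without a fixative comparison.

Samples will be assayed in duplicate, blind to age, with ages balanced across plates and standards prepared in matching buffer. Concentrations will be corrected for dilution and expressed per gram of tissue. Each mouse counts as one observation. We will report the difference between ages with a confidence interval, treating values under the quantification limit as censored. A low Aβ38 reading will be taken as a low concentration in that fraction.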